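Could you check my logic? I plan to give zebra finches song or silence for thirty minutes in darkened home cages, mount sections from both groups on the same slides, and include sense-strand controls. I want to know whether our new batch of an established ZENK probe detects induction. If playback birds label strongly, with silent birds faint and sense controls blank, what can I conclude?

Uneven hybridisation between runs is the obvious worry, but your shared slides take care of it.

Your signal does have more than one possible source, which causes trouble whenever a conclusion depends on naming the right one. Image alignment can choose the wrong location this way, when its score counts tissue lying on bare glass as agreement. Likewise, playback often makes finches hop even in darkness, and movement-induced ZENK around the song nuclei can be wrongly mapped as auditory.

Your birds may well hop, but you are only asking whether the probe detects induced transcript, and transcript induced by hopping serves equally well. That result would show that the batch works. Run the comparison as planned, without screening for stillness or adding birds.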